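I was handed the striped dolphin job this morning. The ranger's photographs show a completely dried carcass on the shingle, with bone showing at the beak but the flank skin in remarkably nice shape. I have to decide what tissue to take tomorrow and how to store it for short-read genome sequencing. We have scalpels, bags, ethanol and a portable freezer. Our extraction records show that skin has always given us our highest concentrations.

What I need is length, though, and those concentrations can't tell me about that. This skin has been baking outdoors, so it may give lots of clean but shattered DNA. The sheltered muscle could be less broken.

I'll cut deep, below and behind the dorsal fin, and freeze the muscle in a bag at −20 °C. I'll leave out ethanol, since freezing seems to keep it more intact. Yield will probably be poor, so I want several extractions' worth.

Other labs haven't consistently seen this advantage. I'll take skin in ethanol too and compare them on a gel.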